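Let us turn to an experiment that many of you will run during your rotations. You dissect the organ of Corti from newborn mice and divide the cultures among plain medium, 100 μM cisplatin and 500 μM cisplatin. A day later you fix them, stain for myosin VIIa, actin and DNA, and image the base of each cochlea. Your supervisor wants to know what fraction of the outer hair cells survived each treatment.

An antibody image arises from whatever target protein a cell contains at fixation. Cisplatin probably suppresses the making of new myosin VIIa, and at 500 μM the signal can almost vanish while nearly every hair cell stays put. Count glowing cells, and you will mistake preservation for devastation.

So ask two questions at each position. Does phalloidin show a bundle or cuticular plate? Is there an intact nucleus beneath it? Two yeses mean that the cell is present. To convince yourselves, rest sister cultures without drug for a day, which should restore most of the staining.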